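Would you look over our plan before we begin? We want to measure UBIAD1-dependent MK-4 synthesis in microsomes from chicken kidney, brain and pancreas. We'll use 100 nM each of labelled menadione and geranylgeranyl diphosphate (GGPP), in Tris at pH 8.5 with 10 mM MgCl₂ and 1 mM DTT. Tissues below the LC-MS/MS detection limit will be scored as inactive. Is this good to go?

You intend to treat no signal as no activity, using what looks like a generic recipe for the enzyme class. Such recipes can contain something that favours certain substrates and holds back the one you care about. Strong samples survive the handicap, but weak ones drop out of sight.

I suspect that your MgCl₂ could turn a weakly active tissue into a negative. Human UBIAD1 in insect-cell microsomes makes the most MK-4 from GGPP when no magnesium is added, although its geranyl and farnesyl diphosphate reactions improve up to 30 mM. Evidence from other labs is inconsistent, and chicken membranes may differ again, so run a pilot first.

Take microsomes from each tissue and compare 0, 0.1, 1, 10 and 30 mM added MgCl₂. Use GGPP itself, since a shorter stand-in could point you the wrong way. Scan pH from about 7 to 9 as well. If your isolation involves a chelator wash, some magnesium may need restoring. Include it in the survey only at a concentration that demonstrably increases MK-4.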